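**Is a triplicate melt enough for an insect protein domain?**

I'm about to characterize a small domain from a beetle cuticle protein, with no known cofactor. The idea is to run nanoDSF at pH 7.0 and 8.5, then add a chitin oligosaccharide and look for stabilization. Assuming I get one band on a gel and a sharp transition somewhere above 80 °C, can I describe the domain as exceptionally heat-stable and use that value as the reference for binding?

**Best answer**

The standard routine is to melt the purified stock three times and average, but all three replicates share whatever came along with the protein. They cannot distinguish a stable domain from a stabilized preparation.

The cell-wall-binding domain of the GH24 muramidase from the fungus Trichophaea saccata has a high Tm that drops after exposure to Chelex, a chelating resin. Stray metal holding the fold together is the likely reason. That doesn't establish the same for a beetle protein, but it is good reason to check, and a gel won't show metal.

The essential thing is to compare treated with untreated material:

1. Put aside half of your protein and half of your oligosaccharide as they are.
2. Rinse the resin, then exchange it into assay buffer until the pH stops drifting, as it is alkaline when fresh.
3. Give the remaining protein, the remaining ligand and the buffer separate treatments. About 50 mg per mL, gently mixed for an hour, is the first thing to try. Untreated ligand could put metal straight back.
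4. Separate the solutions from the beads into metal-free plastic, and remeasure pH and protein concentration.
5. At each pH, run four conditions in triplicate: each protein preparation alone, and each with its matching ligand. Hold concentration and ramp rate constant.
6. Subtract treated from untreated Tm for the effect of treatment. For the ligand shift, subtract the Tm of treated protein alone from that with treated ligand.

If chelation makes no difference, your original plan stands. For a drop outside the scatter, test untreated protein with roughly 1 mM pH-matched EDTA and treated protein with roughly one equivalent of zinc. Metal removal is supported when EDTA imitates the resin and zinc undoes its effect. Otherwise, look at other metals, pH changes and protein damage first.

After a drop passes those controls, list the untreated number "as purified", and base both your stability claim and your binding reference on the treated Tm.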